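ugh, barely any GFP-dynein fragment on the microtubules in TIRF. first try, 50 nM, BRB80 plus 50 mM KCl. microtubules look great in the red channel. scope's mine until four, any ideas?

My best bet is too much salt, since dynein binding is largely electrostatic and BRB80 is already fairly salty. Drop the KCl and try 50 nM in BRB20, keeping your blocker and any taxol. If it's still sparse, try 200 nM, then 500 nM if background allows.

If the fragment includes the motor ring, leave out ATP or add apyrase to favor tight binding. Image without washing, at 50 to 100 ms per frame, to catch brief visits.

Still nothing? Put some on unblocked glass. Darkness points to the GFP or 488 settings, while bright clumps mean aggregation, so spin the stock hard.

If it's an isolated binding domain, it may simply bind weakly. Save some for a micromolar pelleting assay after four, and consider a dimerized or high-affinity stalk construct.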